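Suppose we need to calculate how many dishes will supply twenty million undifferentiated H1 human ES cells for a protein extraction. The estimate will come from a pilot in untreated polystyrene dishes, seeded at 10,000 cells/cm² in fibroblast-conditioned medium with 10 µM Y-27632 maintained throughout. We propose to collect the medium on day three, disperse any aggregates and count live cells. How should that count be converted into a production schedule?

Begin with where the cells are. The live population is N = A + F, where A is attached cells and F is floating cells. Counting the medium measures only F, so it represents N only when A is negligible.

Here that assumption fails. Sparse H1 cells in conditioned medium with continuous Y-27632 attach to untreated polystyrene and self-renew, mostly as separate cells. A count of the medium misses that growing population and would make a productive dish look nearly useless.

Instead, inspect the dish floor, release the attached cells with trypsin-EDTA on day three and count the live ones. Since these are the cells to be passaged, the usable expansion per passage is R = A/S, where S is the number seeded. Starting from S₀ cells, the projected harvest after p passages is S₀ × Rᵖ. The final round needs 20,000,000/A dishes of the pilot's size, rounded up.

Measure R on plastic, because growth is slightly slower than on Matrigel. Build the schedule from that value, reseeding every three days at 10,000 cells/cm² in the same medium with inhibitor.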